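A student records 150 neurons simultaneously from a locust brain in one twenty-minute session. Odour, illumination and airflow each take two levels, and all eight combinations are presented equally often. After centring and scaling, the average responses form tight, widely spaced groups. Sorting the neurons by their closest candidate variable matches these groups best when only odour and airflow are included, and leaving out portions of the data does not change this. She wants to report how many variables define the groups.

Question 1: How should the match be scored?

Answer: Compare spherical k-means clusters U with nearest-signed-variable assignments V, across cluster counts and candidate subsets. Use adjusted mutual information, (MI − E[MI]) / (max(H(U), H(V)) − E[MI]). MI is mutual information, E[MI] is its chance expectation and H is entropy.

Question 2: When does the highest score tend to give too few variables?

Answer: It does so when correlated variables have nearby clusters and differences between pooled sessions broaden them. Real clusters merge, and the chance correction can penalise a real extra variable. The count should then come separately from regression or prior evidence.

Question 3: What should this student conclude?

Answer: She should report two variables, odour and airflow. Her balanced design makes the candidates uncorrelated, and a single session has no variation between sessions. The groups are also tight and widely spaced, so a distinct illumination group would have no close neighbour to merge with. She can accept the stable peak and show the best subset at each size alongside it.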